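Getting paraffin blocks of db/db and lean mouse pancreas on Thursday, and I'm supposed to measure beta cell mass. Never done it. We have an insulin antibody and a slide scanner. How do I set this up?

Beta cell mass is the insulin-positive fraction of pancreatic area multiplied by pancreas weight, so ask now whether each whole pancreas was weighed before embedding. Without weights, you can report only percentage area.

Cut 5 µm sections at five or so levels, at least 200 µm apart. Stain for insulin with DAB and hematoxylin, running both genotypes together, and scan whole sections at 20x.

In QuPath, train one pixel classifier for pancreas, excluding fat and lymph nodes, and set a DAB threshold for insulin. For each mouse, divide summed insulin area by summed pancreas area and multiply by weight.

Titrate the antibody on spare sections of both genotypes first. Beta cells in db/db mice are often degranulated and pale, so settings chosen on lean islets will miss them.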